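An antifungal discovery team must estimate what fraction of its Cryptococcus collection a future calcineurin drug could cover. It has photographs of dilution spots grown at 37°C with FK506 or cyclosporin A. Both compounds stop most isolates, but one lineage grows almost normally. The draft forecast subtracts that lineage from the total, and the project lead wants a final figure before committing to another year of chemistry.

The lineage being subtracted has only been tested with drugs, so nobody has seen it grow without calcineurin.

Potential coverage is the number of dependent isolates divided by the total. The photographs count something narrower: isolates that are dependent and were also adequately inhibited. Inhibition requires entry, escape from efflux, and enough binding partner, which is FKBP12 for FK506 and cyclophilin A for cyclosporin A. Both routes can fall short in one lineage while working in its relatives. Unless off-target toxicity dominates, it follows that:

responding fraction ≤ dependent fraction.

Expect deletion to hurt the excluded lineage more than either compound did, and rebuild the numerator as follows.

1. Obtain two independent calcineurin deletions per background, ideally complemented at the native locus.
2. Spot fivefold dilutions of parents and mutants on vehicle, 1 µg/mL FK506, and 100 µg/mL cyclosporin A. Incubate for 48 hours at 24°C and 37°C.
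3. Score untreated mutants against untreated parents. Losing n spots means roughly a 5^n-fold reduction, which you should discount for any defect at 24°C.
4. Suspect incomplete inhibition where the untreated mutant grows worse than its treated parent, and additional targets where a drug further harms the mutant.
5. Compare mutants across backgrounds for real differences in dependence.
6. Return the warm plates to 24°C for 48 hours to separate arrest from death.
7. Run triplicate shaken growth curves at both temperatures for up to 96 hours.

Do not subtract the lineage before that last step. A mutant that persists on agar can be as impaired as the rest in liquid, so plates can shrink the forecast a second time.

Evidence for these gaps is narrow and supplies no correction factor. Report tolerant isolates without their own mutants as unresolved, and remember that a future drug must still reach the target inside them.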